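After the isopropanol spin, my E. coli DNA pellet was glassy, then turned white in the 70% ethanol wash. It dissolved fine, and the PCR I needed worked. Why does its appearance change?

That's normal, and it mostly reflects how the pellet scatters light. Isopropanol tends to give a compact, hydrated, gel-like pellet that light passes straight through, so it looks glassy.

When you add 70% ethanol, the solvent inside the pellet is exchanged and the DNA, along with any RNA and residual salt, becomes less uniformly packed. The fine aggregates and liquid-filled gaps scatter light, much as clear ice looks white when crushed. The DNA isn't damaged, and whiteness alone doesn't indicate contamination.

Since yours dissolved and amplified, there's nothing to change. The pellet often turns clear again as it dries, so point the tube hinge outward when spinning and you'll know where to find it.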